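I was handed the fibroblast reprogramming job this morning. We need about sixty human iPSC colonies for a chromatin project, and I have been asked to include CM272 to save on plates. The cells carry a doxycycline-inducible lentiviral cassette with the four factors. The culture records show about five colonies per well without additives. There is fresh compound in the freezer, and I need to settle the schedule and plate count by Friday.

Could the drug interfere with delivery? It turns on interferon response genes, which is the suspected reason it can leave a Sendai run with no colonies. That concern applies when the factors depend on an RNA vector copying itself. My cassette is already integrated DNA, and CM272 doesn't alter lentiviral transgene expression. I can go ahead as asked.

I'll try 200 nM for 48 hours on spare cells and confirm that H3K9me2 drops against total H3 while growth holds. I won't push the dose, since not much more starts to slow fibroblasts badly.

For the real run, the drug goes on Monday and doxycycline goes on Wednesday, as soon as treatment ends. Waiting two more days would let the mark recover.

A rough tripling would mean fifteen colonies per well, so four wells might do. I'll treat a full six-well plate for ordinary variation and run a vehicle plate from the same cells. Staining stays at about day 30, because colonies won't appear any earlier. Then I'll compare colonies per cell seeded between the plates.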